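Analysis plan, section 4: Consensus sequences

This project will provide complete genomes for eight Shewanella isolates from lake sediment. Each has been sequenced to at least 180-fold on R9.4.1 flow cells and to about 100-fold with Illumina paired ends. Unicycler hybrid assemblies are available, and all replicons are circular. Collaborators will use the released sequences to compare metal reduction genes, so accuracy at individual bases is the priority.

Every assembly will receive one medaka pass, with the model matched to the basecaller, and then four Illumina rounds of NextPolish. Omitting medaka would probably leave dozens of errors instead of single figures, since short reads resolve repeats poorly. We expect thousands of transient errors after medaka, mostly homopolymer indels that NextPolish can correct, so acceptance will depend solely on final output. As the benefit is unconfirmed in this genus, we will also prepare NextPolish-only versions and review discordant sites using both read types, flagging any with low Illumina depth.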